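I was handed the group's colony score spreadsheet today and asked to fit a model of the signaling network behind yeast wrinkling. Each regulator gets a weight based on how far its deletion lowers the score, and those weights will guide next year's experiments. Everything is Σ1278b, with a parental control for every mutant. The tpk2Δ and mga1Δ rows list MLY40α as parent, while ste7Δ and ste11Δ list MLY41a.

I should have tpk2Δ and mga1Δ remade in sequence-verified RIM15⁺ MLY41a before fitting anything. Standard MLY40α has 1216G>T in RIM15, creating a stop at codon 406 and removing the kinase domain. That parent looks almost normal, but these two otherwise weak deletions strip much of its structure. Subtracting the parental score leaves the interaction inside my weights, inflating both.

I'll get our MLY40α sequenced too, and meanwhile enter those rows as double mutants. A mating-type offset cannot rescue them. MATα does lower complexity slightly by itself, but that needs a separate term from the RIM15 interaction.

To separate them, I need tetrads from each new knockout crossed to a rim15Δ with a different marker. We'll grow several segregants per genotype side by side on yeast extract and peptone agar with 0.5% glucose, scoring blind on day six. For each mating type, I'll ask whether the double loses more than the two singles added together, then check by restoring RIM15.

Ordinal scores make these weights rough. I also won't extend the interaction to STE7 or STE11, whose deletions flatten MATa colonies anyway.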